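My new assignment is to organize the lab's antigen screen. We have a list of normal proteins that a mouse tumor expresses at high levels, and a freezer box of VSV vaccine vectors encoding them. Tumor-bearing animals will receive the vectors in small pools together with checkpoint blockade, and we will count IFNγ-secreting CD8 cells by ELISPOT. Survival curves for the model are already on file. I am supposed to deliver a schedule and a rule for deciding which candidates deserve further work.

Above all, I must put the deciding harvest roughly 30 days after the last dose. Habit says days 7 to 10, when antiviral T cells peak, but responses to self proteins may still be developing then. With the dose split across a pool, a real responder can sit at background on day 10 and emerge by day 30. I will include a day 10 cohort to see the trend, with a written rule that it cannot disqualify anything.

Waiting means the controls have to survive, so the curves on file will set how early treatment begins. Harvest assignments will be fixed at enrollment. I will list deaths beside the results, as a late mean drawn from survivors tends to run high.

Next comes dosing. Comparisons are fair only at the same dose per vector, and a pooled negative must be retried individually at full strength before I drop it.

Each harvest requires two reference groups. One receives an irrelevant-antigen vector with identical total dose and blockade. The other receives blockade alone, which can expand tumor-reactive cells that the vector by itself may suppress.

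Purified CD8 cells will go into unstimulated wells and wells containing tumor cells, unrelated tumor cells, candidate peptides or a vector peptide. At the later harvest I will repeat the original density and add a sparser one to keep strong responses countable.

To score, I subtract unstimulated from stimulated spots, multiply by 10^6 and divide by the CD8 cells plated. I keep candidates that exceed their time-matched vector control, provided the response tracks the encoded antigen. An uncertain count that is heading upward calls for further sampling.

This timing is only a starting point, since it is not established across antigens or models. Our own time course should refine it, and any hit still needs an efficacy test.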